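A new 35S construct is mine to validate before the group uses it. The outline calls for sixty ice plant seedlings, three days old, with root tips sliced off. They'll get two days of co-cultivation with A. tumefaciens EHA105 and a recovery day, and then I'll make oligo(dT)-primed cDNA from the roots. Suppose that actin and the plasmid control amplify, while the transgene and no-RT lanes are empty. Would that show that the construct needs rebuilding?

Those controls would vouch for the RNA and the primers. None of them tests the assumption that the place I treat is the place to look. A local step can make a whole organism respond more often without any visible response at that location, and in that case a technically perfect assay returns a misleading negative.

Here I'd be slicing the root and then asking only the root whether the gene had arrived. A good construct could give exactly those empty lanes, and I'd reclone it for nothing. All I could conclude is that I hadn't detected the transcript in roots.

In fact, EHA105 expression in seedlings this young is concentrated in the cotyledons. Roots don't stain for GUS, though PCR might find a trace. The cut still helps, possibly through wound compounds that stimulate the bacteria, but it doesn't mark where expression will be.

I'm changing the outline. After recovery I'll snip off the cotyledons, blot them and freeze them at once, in pools below the column's capacity. I'll also infect a second batch with 35S-driven, intron-containing GUS and stain it whole. Only if those cotyledons turn blue while my cotyledon cDNA still lacks the transgene will I start questioning the construct.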